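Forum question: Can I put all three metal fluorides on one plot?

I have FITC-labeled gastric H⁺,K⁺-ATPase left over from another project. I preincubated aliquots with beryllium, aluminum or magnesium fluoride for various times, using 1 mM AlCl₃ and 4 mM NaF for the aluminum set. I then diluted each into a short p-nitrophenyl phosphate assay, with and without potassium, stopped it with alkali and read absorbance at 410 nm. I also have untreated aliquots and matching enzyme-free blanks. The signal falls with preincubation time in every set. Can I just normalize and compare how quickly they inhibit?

**Best answer**

Yes, and keep all three.

Aluminum fluoride causes trouble with this preparation when FITC fluorescence is used to report conformation. It can quench the dye strongly and apparently nonspecifically, so lost emission looks like a structural change. You measured the absorbance of released p-nitrophenol. FITC emission plays no part in that number, and aluminum fluoride still inhibits the labeled pump. Your substrate is also the right one, because the label blocks ATP binding while leaving p-nitrophenyl phosphate hydrolysis available.

The ordinary analysis applies.

1. Subtract the matching enzyme-free blank from each reading. This removes color from the reagents and from spontaneous substrate breakdown.
2. Subtract the value without potassium from the value with potassium to obtain the pump's potassium-stimulated activity.
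3. Confirm that the readings lie within the linear range of your instrument and that product accumulates linearly during the assay. Curvature could mean that substrate is running out or that inhibition is changing after dilution.
4. Calculate percent activity remaining as 100 × treated activity/untreated activity. Use untreated aliquots held for the same time, so that ordinary loss of activity is not counted as inhibition.
5. Plot all three sets against preincubation time. Fit each to A(t) = A∞ + (A₀ − A∞) × exp(−kt), where A₀ is the starting activity and A∞ is the final plateau. Inspect the residuals to see whether one exponential is adequate.
6. Calculate each half-time as 0.693/k. Extend any series that has not leveled off, and add earlier points if most of the activity was gone by the first sample.
7. Report half-times and plateaus with their variation across replicates. Include metal and fluoride concentrations, pH and temperature, since the rates depend on them.

The mixture with the shortest half-time inhibits fastest under your conditions. You can read the aluminum curve exactly as you read the other two.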